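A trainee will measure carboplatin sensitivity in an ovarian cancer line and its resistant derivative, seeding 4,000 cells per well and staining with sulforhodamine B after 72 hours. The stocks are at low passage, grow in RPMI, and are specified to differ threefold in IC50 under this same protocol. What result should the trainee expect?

A gradual response is being scored at one fixed time, which can make a late effect look like none. Nematodes lacking two sensory inhibitors, for example, seem insensitive to quinine when tested on the schedule that suits single mutants. With carboplatin, overlapping 72-hour curves can similarly hide substantial resistance, probably because dying cells still stain, so an early negative needs a longer exposure.

Such concealment requires a difference that has not surfaced by the reading. This pair's difference is defined at 72 hours in this very assay, and carboplatin shifts of that size can be plainly visible by then.

The trainee should expect the derivative's curve to lie about threefold to the right. Keep the 72-hour exposure, run three independent experiments, normalize each line to its untreated wells, and report the IC50 ratio with its exposure time.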